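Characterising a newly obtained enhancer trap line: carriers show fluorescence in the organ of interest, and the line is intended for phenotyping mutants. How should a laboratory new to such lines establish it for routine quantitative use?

Start by establishing which cells the line labels and whether it carries a single insertion. An enhancer trap reports the regulatory activity around its landing site, so fluorescence in the right organ may include unexpected cell types or miss part of the intended population.

Ask the originating laboratory for the insertion site, genetic background and known quirks. Outcross carriers to your wild-type strain and score about 100 offspring where the species allows. Roughly half should be positive, with one consistent pattern, while substantially more suggests multiple insertions that need separating by further outcrosses. Map the site by inverse or linker-mediated PCR if it is unknown, because the insertion may disrupt a gene or be linked to your mutation.

Next, image the stages you plan to score and co-stain with an independent cell-type marker, by antibody or in situ hybridisation. In five to ten animals, count both the fraction of fluorescent cells that have the marker and the fraction of marker-positive cells that fluoresce. Use confocal sections and look at neighbouring tissues, since projections merge them. Note even faintly labelled populations, and when each appears. Compare carriers with non-carriers to check that the organ develops normally.

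For routine work, use hemizygotes with the transgene always inherited from the same parental sex, preferably the father to avoid maternal fluorescence. Fix the stage, orientation and acquisition settings, leaving headroom against saturation. Cell counts or three-dimensional volumes are usually more robust than intensity or projected area. A pilot of 10 to 20 animals from each of three crosses will give you the variation needed to choose sample sizes. Compare mutants with siblings, scoring blind.

Recheck the marker in each new mutant, because a mutation can alter enhancer activity without changing cell number, or make a minor labelled population prominent. For example, the zebrafish pacemaker trap fgf13a:EGFP also weakly labels epicardial cells, which in nr2f1a;isl1 double mutants can accumulate on and within the atrial wall and mimic an expanded pacemaker. Before scoring a changed domain, confirm the cells' tissue layer and type, and image an earlier stage, since unusually late signal may have another source.

If expression is patchy, as often happens through silencing in Gal4/UAS lines, breed from uniform carriers or switch to antibody counts or a knock-in reporter. Freeze sperm early, and keep reference images to check each generation against.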